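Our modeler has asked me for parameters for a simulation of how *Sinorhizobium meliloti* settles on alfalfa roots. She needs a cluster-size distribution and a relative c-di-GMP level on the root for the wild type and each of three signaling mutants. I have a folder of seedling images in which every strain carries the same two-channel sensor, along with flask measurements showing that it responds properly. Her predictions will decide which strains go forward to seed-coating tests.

My first instinct is to extract sizes from the constitutive channel and levels from the channel ratio, but that assumes the sensor leaves every strain alone. Its expression climbs with c-di-GMP, so the top mutant could form artificially sparse clusters on roots while looking fine in flasks. I would hand over two bad parameters, and we might discard our best strain.

I therefore need fresh seedlings, some with sensor strains and others with versions carrying just constitutive GFP, all dosed and imaged alike. The size distributions will come entirely from the GFP plants, and I will record empty roots as zeros.

Next I will compare cluster area, count and compactness within each pair, top mutant first. Support for this effect is slim and comes from another host, so that comparison has to decide. Where the pair matches, I can supply (responsive − background)/(constitutive − background). Where it does not, I will tell her that the root value could not be measured reliably, and offer flask and inoculum readings flagged as indirect.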